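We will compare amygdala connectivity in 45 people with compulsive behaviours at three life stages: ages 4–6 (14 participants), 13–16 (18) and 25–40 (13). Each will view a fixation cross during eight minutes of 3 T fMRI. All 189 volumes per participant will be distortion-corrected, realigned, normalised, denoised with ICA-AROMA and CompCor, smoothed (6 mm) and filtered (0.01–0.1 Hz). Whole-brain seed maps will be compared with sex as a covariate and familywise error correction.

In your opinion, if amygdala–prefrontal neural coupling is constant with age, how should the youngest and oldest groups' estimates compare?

The youngest participants are 4–6 years old and must lie still for eight minutes with only a cross to watch. They will almost certainly move more than the adults, yet all 189 volumes are retained, with no motion-based exclusion or matching.

Could the denoising absorb that difference? Realignment corrects head position but leaves spin-history effects and other intensity changes. ICA-AROMA and CompCor remove much of this, but frequent, large movements leave residuals, and filtering can spread a spike into neighbouring volumes. The amygdala and ventral prefrontal cortex are especially vulnerable because they lie near air–tissue boundaries, where distortion changes with head position. Since the error tracks age, it will not average out, and familywise error correction offers no protection against it.

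I would therefore expect the estimates to differ even with constant neural coupling. The children will probably show weaker long-range amygdala–prefrontal connectivity and stronger local correlations, mimicking maturation. That direction is less certain than the bias itself, because widespread motion artefacts can also inflate distant correlations.

I would add mock-scanner training, collect extra data, censor high-motion volumes and set a minimum usable duration in advance. Report framewise displacement by group and repeat the comparison in motion-matched subsets. With only 14 children and 13 adults, motion may overlap too little for matching or a covariate to work, in which case a difference cannot be attributed to neural development.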